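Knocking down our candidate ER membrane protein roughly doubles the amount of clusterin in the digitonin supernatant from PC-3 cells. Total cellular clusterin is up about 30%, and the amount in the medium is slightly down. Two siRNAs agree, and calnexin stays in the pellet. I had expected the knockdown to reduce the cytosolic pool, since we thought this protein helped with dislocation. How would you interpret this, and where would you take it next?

First check that the extra clusterin is free in the cytosol. A 16,000 g digitonin supernatant still contains transport vesicles, even when calnexin and PDI pellet, so a secretion delay could raise your signal without more dislocation. Respin at 100,000 g for 30 minutes and blot both fractions for clusterin and ERGIC-53. Also treat the original supernatant with trypsin, with and without Triton, since enclosed clusterin is digested only with detergent.

If the free pool rises, my best guess is that your protein is not required for dislocation itself, and that its loss raises the supply of cytosolic clusterin or slows its disposal. Higher total and lower secreted clusterin suggest ER retention or stress. I'd work through these possibilities:

- More clusterin may be dislocated because folding or export is impaired, and ER stress is known to redirect it to the cytosol. Check XBP1 splicing, BiP and CLU mRNA.
- Your protein may couple dislocation to degradation, which would preserve part of your model. Run a cycloheximide chase over zero to four hours, with and without 10 µM MG132. Slower cytosolic decay, with less added effect of MG132, would support this.
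- ER import may be failing. Endo H or PNGase F sensitivity shows prior ER entry, while an unglycosylated band could be either never imported or deglycosylated after dislocation. A glycosylated form appearing after NGLY1 knockdown favours dislocation.
- The ER may leak more during extraction. Calnexin is membrane-anchored and cannot exclude this, so probe for soluble PDI or GRP94.

Use fresh extract for the respin and trypsin test, and existing samples for the luminal marker and glycosidase digests. If the result holds, rescue with an siRNA-resistant construct and ask whether brief p97 inhibition prevents the increase. Split GFP would provide confirmation in intact cells.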